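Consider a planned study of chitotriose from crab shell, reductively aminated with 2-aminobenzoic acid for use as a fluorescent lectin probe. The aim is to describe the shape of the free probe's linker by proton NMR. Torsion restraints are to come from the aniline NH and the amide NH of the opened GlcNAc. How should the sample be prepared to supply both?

A three-bond NH coupling reports on a torsion angle, but it is directly readable only while the lines are narrower than their separation. Exchange with water at a rate k adds roughly k/π to the linewidth, so a rate of 30 per second adds about 10 Hz and obscures a typical splitting.

It follows that both linker protons must exchange slowly in the chosen solution. Inserting generic amide rates would seem to exclude anything above pH 9. That step fails for the hyaluronan tetrasaccharide bearing this label, whose best pH for the two protons at 5 °C is 9.4. Generic rates therefore cannot justify excluding base for a similar linker. Because the value is empirical and is not established for chitin sugars, it serves here as the starting point.

The procedure follows. Make the probe 1 mM in 95% H2O/5% D2O at pH 9.4, and acquire a 1D spectrum at 5 °C with no presaturation. Confirm that both NH multiplets are resolved, comparing them at pH 6, 8 and 10. Read the couplings where the pair is clearest, and pool restraints across pH values wherever the nonexchangeable shifts coincide.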